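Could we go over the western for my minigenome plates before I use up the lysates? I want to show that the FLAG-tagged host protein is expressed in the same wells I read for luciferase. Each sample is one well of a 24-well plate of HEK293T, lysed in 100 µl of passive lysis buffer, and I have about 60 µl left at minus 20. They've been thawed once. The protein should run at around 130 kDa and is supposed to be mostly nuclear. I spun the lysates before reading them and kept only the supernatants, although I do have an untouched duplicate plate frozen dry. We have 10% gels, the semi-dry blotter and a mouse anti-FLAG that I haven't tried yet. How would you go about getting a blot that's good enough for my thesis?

I'd run the saved supernatants alongside whole-cell lysates from your duplicate plate. Passive lysis buffer extracts nuclear proteins unevenly, so much of yours may have gone with the pellets. Test the antibody on duplicate wells first, with an empty-vector or untransfected control and any known FLAG-tagged protein you can borrow.

- Add 100 µl of 1x reducing SDS sample buffer to each frozen well, scrape, and heat at 95°C for five minutes. Sonicate or shear through a fine needle if it's stringy. Load 10 to 20 µl.
- Thaw the supernatants on ice, add 20 µl of 4x sample buffer to each 60 µl, and heat likewise. That gives four 20 µl loads, and the earlier thaw shouldn't matter.
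- Your 10% gels will do. Run until the 35 kDa marker nears the bottom.
- Transfer to methanol-wetted PVDF with no more than 10% methanol and about 0.02% SDS in the buffer. Start at 20 V for 45 to 60 minutes, or use the high molecular weight programme, then check with Ponceau.
- Block in 5% milk in TBST for an hour and incubate with anti-FLAG at 1:1,000 overnight at 4°C. Follow with anti-mouse HRP at 1:5,000 for an hour, washing three times for ten minutes after each antibody.
- Cut the membrane near 80 kDa and probe the lower part for tubulin and, ideally, lamin B1, which shows how much nuclear material you lost.

If the supernatants give a band, you have your same-well figure. If only the whole-cell samples do, use those and write "parallel wells" in the legend, which is perfectly acceptable. If neither does but the positive control works, Coomassie-stain the gel and switch to overnight wet transfer if large proteins stayed behind. Otherwise, check the construct.

Save unsaturated, uncropped images with the ladder for your thesis, and next time set aside some lysate before spinning.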